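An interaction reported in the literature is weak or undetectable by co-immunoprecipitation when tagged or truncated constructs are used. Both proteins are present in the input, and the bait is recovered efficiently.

Most likely, the constructs have lost something the interaction needs. A tag can mask a terminal binding motif, and a truncation can remove part of the site, a dimerization domain or a targeting signal. Compare them with the published constructs, then move the tag to the other end or restore the missing region.

Next, the interaction may depend on a modification, usually phosphorylation. Match the original cell type and stimulus, and lyse with fresh phosphatase inhibitors.

The complex may also be falling apart during handling, which good input and bait recovery do not exclude. Use a concentrated lysate in 0.2 to 0.5% NP-40 with 100 to 150 mM NaCl, bind for one to two hours at 4 °C, and give three quick, cold washes.

The quickest way to separate these is to run the full-length pair beside your constructs under the published conditions, with an empty-vector control and ideally a known partner of the bait. If only full length works, the constructs are responsible. If both fail, look at stimulation and washing. Try the reciprocal pull-down too, since the antibody may block the binding site.

If it stays weak, crosslink the cells with 0.5 to 1 mM DSP before lysis, or use proximity labeling or purified proteins. Real interactions with micromolar affinity often do not survive co-immunoprecipitation.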